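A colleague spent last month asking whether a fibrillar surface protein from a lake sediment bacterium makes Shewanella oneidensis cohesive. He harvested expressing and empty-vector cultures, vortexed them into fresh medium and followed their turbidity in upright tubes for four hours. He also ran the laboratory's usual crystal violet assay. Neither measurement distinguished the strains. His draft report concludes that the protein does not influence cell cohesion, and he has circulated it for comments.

The measurements support a narrower conclusion, which is that the protein did not increase suspended aggregation or biofilm staining under these conditions. Upright tubes require cells to find each other and form sinking clusters. Crystal violet requires a foothold on a surface. Attachments that develop only between tightly packed cells may register in neither. His cells were packed during harvesting, but he vortexed them apart before taking any readings.

The essential revision is to measure release from a pellet that has been left whole. He should dilute late exponential cultures in growth medium to OD600 0.5, then centrifuge 5 mL per identical 15 mL tube for five minutes at 4 °C and about 3,200 × g. With the supernatant retained and the pellet untouched, the tubes should roll at room temperature at 33 rpm. Three 100 µL samples from the top supply OD600 readings at 0, 30, 45, 60, 90 and 120 minutes. If he uses cuvettes, one 300 µL sample diluted by a constant factor will serve. Complete resuspension belongs at the very end, when total OD can expose differences in growth or lysis.

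These conditions have not been widely validated, and nobody knows how often settling overlooks cohesion. He should therefore adapt the centrifugation and time points until control pellets erode over several samples, then perform at least three independent experiments with parallel four-hour settling assays.

The summary measure is the trapezoidal area, AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2, analyzed by one-way ANOVA and Tukey's test with experiments as replicates. Pellets that resist dispersal give smaller areas. Such a finding would suggest stronger cell associations without demonstrating direct binding, since packing and adhesion to the tube may also change.

The revised report should present the three assays separately. A negative verdict requires confirmed surface display and a confidence interval for the AUC difference contained within a previously chosen margin.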